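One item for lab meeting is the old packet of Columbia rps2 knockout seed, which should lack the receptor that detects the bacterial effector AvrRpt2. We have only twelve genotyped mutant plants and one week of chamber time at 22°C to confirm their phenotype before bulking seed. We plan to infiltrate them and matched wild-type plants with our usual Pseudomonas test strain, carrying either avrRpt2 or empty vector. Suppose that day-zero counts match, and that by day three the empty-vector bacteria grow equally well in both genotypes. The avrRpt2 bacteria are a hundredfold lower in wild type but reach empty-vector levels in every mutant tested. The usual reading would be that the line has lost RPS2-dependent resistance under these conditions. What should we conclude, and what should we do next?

The result is a day-three colony count, which reflects the number of bacteria introduced, their ability to grow in the leaf and any restriction triggered by AvrRpt2. High counts in the mutant indicate lost resistance only if the other contributions are accounted for.

Unequal infiltration could raise the count, but the day-zero values match. Generally more permissive leaves could also raise it, but empty-vector bacteria grow equally in both genotypes. A growth ceiling might hide a small difference in basal defense, although that would not explain the disappearance of a hundredfold effector-dependent restriction.

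The bacteria might have lost the plasmid or failed to deliver the effector. However, the same avrRpt2 strain is strongly restricted in wild type, which demonstrates effective delivery and recognition. That comparison also shows that the chamber conditions support resistance, as expected at 22°C. AvrRpt2 is known to promote virulence in plants lacking RPS2, but that activity is compatible with the proposed reading and need not push counts above the empty-vector level.

An old packet could contain mislabeled or mixed seed, but these plants have been genotyped and every mutant tested behaves alike. Seed age chiefly threatens germination, and it offers no plausible explanation for this selective defect. A second mutation in a downstream defense gene remains formally possible. Excluding it would matter when assigning a new function to a gene, whereas here a known genotype gives precisely its established phenotype. Complementation or another effector would consume limited plants and time with little prospect of changing the decision to bulk.

The usual reading is justified with high confidence: the line has lost RPS2-dependent resistance to bacteria carrying avrRpt2 under these conditions. The assay fits within the available week, and sampling leaves allows the plants to go on to flower. Run it as planned and, given the stated results, self the genotyped mutants and bulk their seed without further tests.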